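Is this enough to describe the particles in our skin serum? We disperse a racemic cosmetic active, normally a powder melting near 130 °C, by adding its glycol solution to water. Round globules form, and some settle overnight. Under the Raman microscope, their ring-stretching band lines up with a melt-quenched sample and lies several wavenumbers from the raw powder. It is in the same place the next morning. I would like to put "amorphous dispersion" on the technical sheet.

Not yet. You have evidence against the raw powder's crystal form, but a different polymorph could share the melt's band. It could also grow within a globule and leave it round, so everything you saw is compatible with overnight crystallization.

The essential addition is a direct check for order. Make a fresh batch and collect suspended globules and any sediment separately, say immediately, at 20 minutes, at two hours and the next day. View them wet between crossed polarizers, turning the stage and looking for birefringence. Use X-ray diffraction for bright particles or those too small to judge, preferably on wet paste, since drying can change the form. Don't rely on second harmonic imaging, because many racemates form centrosymmetric crystals that stay dark.

Also overlay the complete spectra, including the C–H stretches, and look for shoulders, shifts or narrowing. Average about five crystal orientations for your powder reference.

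Use "amorphous" only if everything matches the melt and you detect no order. How often this mix-up happens is not established, so check several of your own batches.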